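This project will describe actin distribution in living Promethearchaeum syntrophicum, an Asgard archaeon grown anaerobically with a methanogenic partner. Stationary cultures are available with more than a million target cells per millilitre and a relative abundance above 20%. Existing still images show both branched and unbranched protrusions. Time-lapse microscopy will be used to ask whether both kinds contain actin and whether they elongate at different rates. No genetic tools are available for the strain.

Localisation will be scored with original SPY650-FastAct. Probes will not be selected on eukaryotic performance, because the related FastAct_X and SiR-actin scarcely label Lokiarchaeum, while FastAct works. As this knowledge covers one species, a pilot will check the alternatives and find the lowest concentration that reveals protrusions without stopping them.

Starting conditions will be a 1:1,000 dilution in culture, anaerobically sealed uncoated glass and at least three hours of incubation. Frames will be collected at 640 nm every 10–30 seconds, near 22 °C under anoxic gas. Specificity will be assessed from dark partner cells, dark unstained cells and partial dimming with 100–250 ng/ml swinholide A.

Elongation will be compared between protrusion types using only unstained cells from the same cultures, recorded by phase contrast. Fluorescence movies are excluded from this endpoint because FastAct can cut growth speed by roughly half. After alignment on the cell body, kymographs will give speed as length change divided by elapsed time. The stained-to-unstained speed ratio will be reported separately, since the perturbation in this species is uncertain.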